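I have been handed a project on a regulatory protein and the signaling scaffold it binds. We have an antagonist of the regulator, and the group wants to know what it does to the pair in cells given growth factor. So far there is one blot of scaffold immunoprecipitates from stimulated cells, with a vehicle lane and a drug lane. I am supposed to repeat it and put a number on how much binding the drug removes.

Before I assume it removes any, I need to know what growth factor does alone. EGF rapidly releases calmodulin from KSR1, and the antagonist CGS9343B prevents that release while leaving resting binding intact. If my pair behaves similarly, the drug lane will be the stronger one. That precedent comes from overexpressing cells, so I have to check my own.

I will find a buffer that preserves binding, then sample untreated cells at 0, 1, 5 and 10 minutes. At a time when the change is complete, I will run vehicle and drug, each resting and stimulated, in three independent experiments. The present two lanes cannot separate extra resting binding from failure to let go.

For each lane, I will divide regulator by precipitated scaffold and set resting vehicle to 1. Stimulated minus resting will be about −1 for full release and about 0 if release is blocked. I cannot count on rebinding in the tube to even things out, since such differences can last through hours on beads. I also need viability, input and receptor activation controls, because cells that never sensed the growth factor would keep their complex too.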